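An exposure strong enough to damage a preparation leaves me measuring the damage. Today's reading gave an example: using intense light to shut down inhibitory cells in mouse cortex can abolish sound responses and leave activity lastingly abnormal, possibly masking those cells' role in tuning. Seeking complete silencing costs the working circuit, so one uses just enough light.

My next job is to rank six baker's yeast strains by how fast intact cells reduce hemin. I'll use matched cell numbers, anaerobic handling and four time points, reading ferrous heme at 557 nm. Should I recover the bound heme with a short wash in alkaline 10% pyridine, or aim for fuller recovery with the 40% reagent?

Chasing complete recovery looks like chasing complete silencing, with pyridine as the light and the cell membrane as the fragile circuit. The direction differs, though. The cortex may lose an effect, whereas yeast in 40% pyridine gain ferrous signal over time, probably by leaking reductants. My apparent winner might just be the leakiest strain.

I'll take the short wash. The light needs titrating for every mouse, but 10–20% reads fairly steadily with Candida albicans, even with NaOH, and the 10% wash also works for baker's yeast. Every pellet gets 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes, then an immediate spin. I'll raise the pyridine to 20% only when the supernatant is in a fresh tube.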